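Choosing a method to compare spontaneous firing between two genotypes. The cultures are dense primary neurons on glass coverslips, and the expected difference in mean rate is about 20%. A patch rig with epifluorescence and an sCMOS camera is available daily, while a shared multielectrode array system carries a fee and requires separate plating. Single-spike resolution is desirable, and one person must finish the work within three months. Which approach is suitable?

The multielectrode array is the best choice, provided it takes multiwell plates. Rates vary so much between neurons that a 20% difference could require roughly 300 to 400 cells per genotype, which is unrealistic by patching in three months. Arrays resolve spikes and allow repeated recordings, although assigning spikes to individual neurons requires sorting.

1. Use the first month for a pilot to establish attachment and variability, starting at the manufacturer's recommended density.
2. Stagger about six independent preparations, with 8 to 12 wells per genotype on the same plate. Adjust numbers from the pilot, favouring more preparations over more wells.
3. Record for 15 minutes at 37 °C around days 14, 18 and 21, after ten minutes of settling and about 24 hours after feeding.
4. Compare rates per well at a preselected age, with preparation in the model. Check cell density and active electrode counts, since survival differences can mimic firing differences.

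If the fee is prohibitive or the array takes only single dishes, use calcium imaging on the existing rig. Cal-520 AM or GCaMP8 at 50 to 100 frames per second samples dozens of neurons per field, but cannot reliably count spikes within bursts. Report event rates, and calibrate against cell-attached recordings in about ten cells per genotype.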